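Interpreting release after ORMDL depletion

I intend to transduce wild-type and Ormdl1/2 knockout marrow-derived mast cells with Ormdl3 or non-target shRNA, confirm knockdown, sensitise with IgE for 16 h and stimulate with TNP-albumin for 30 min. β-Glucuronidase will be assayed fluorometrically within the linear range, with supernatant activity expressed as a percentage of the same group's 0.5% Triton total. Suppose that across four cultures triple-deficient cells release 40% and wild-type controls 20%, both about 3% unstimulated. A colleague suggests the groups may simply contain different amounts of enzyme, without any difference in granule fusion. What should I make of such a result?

Your colleague's suggestion would matter if you were comparing raw supernatant activities, since cells with twice the enzyme would release twice as much from the same fraction of their granules. But you divide by each group's own Triton total, so that factor appears in both numerator and denominator and cancels. Cells containing 200 units and releasing 20% give 40 units, which you would still score as 20%. Working within the linear range preserves that cancellation, and your Triton readings will show directly whether content per cell differs.

A subtler version is that the enzyme might be distributed differently, with more in releasable granules and less in compartments that don't fuse. To explain your result alone, the releasable share would have to roughly double. Much of the β-glucuronidase in these cells already sits in secretory granules, so that would require a major sorting change, for which nothing here gives evidence. It is possible, but considerably less likely than increased exocytosis.

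Leakage from cells stressed by transduction or altered sphingolipid metabolism could also raise supernatant activity. However, both groups release only about 3% without antigen, and the non-target controls have also been transduced. General leakiness cannot plausibly account for a gap of 20 percentage points that appears only on stimulation.

I would read the result as enhanced IgE- and antigen-driven degranulation in the triple-deficient cells. After subtracting baseline, release is 37% versus 17%, a little over twofold, and different total enzyme content does not explain it. Your wild-type cells with Ormdl3 shRNA and double knockouts with non-target shRNA will show how much comes from ORMDL3 loss and how much from the combined deficiency. Surface CD63 or LAMP1 staining would give an enzyme-independent view of fusion if your colleague wants one, but the conclusion is reasonable as it stands.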